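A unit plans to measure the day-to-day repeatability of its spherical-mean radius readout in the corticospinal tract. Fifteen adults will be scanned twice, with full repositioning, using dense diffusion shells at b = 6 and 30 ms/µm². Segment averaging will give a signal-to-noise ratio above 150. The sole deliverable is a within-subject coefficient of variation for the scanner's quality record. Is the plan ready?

Noise is the obvious concern at such strong weighting, but the segment averaging provides enough signal.

More subtly, both visits use one estimator, and an error common to two measurements leaves no trace in their difference. Spherical-mean and spherical-variance radii can indeed disagree while each repeats well, possibly because glial processes enlarge both, usually the first more. This misleads when precision is offered as evidence of true axon size.

Here, precision is itself the question. Any glial contribution belongs to the readout being assessed, and a second estimator could not change how well that readout repeats.

The plan can run as written. Process both visits identically and calculate each segment's within-subject standard deviation as √(Σd²/2n), for between-visit differences d in n people. Divide by the mean radius and record the percentage.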